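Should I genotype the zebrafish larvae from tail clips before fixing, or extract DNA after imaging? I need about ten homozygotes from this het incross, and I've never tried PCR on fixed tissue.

I'd image first and genotype afterwards. PCR works well on briefly fixed larvae, and you avoid clipping them all. Start with about 60, which should give 15 homozygotes and a roughly 95% chance of at least ten.

1. Fix in 4% PFA for two hours at room temperature or overnight at 4°C, since longer fixation makes PCR less reliable.
2. Stain them together, image, and put each into a numbered PCR well, rinsing off any agarose or mountant.
3. Heat in 30 to 50 µl of 50 mM NaOH at 95°C for 20 to 30 minutes. Vortex, cool, and add a tenth volume of 1 M Tris, pH 8.
4. Use 1 to 2 µl in a 35 to 40 cycle PCR, keeping the amplicon under about 300 bp. Include known het DNA and a water control.

Try this first on a few spare fixed and stained larvae. If bands are weak, dilute the lysate fivefold, or switch to an overnight proteinase K digest at 55°C, followed by ten minutes at 95°C.

Clipping first is better if imaging is slow, you plan to section, or the trial fails. Under tricaine at 3 dpf, cut the tail tip beyond the circulation loop, then hold the larvae in individual wells while you run the PCR.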